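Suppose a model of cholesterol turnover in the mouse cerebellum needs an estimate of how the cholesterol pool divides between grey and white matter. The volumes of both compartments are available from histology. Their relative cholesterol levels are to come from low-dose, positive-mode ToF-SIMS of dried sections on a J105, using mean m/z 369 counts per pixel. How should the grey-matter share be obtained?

The usual approach picks a gentle beam and treats the count ratio as the concentration ratio, which assumes that both tissues respond equally.

Write counts per pixel as S = D × Y × C, where D is dose, C is concentration and Y is the beam's response in that tissue. At equal dose,

R = S(white)/S(grey) = [C(white)/C(grey)] × [Y(white)/Y(grey)].

With volumes V, the estimated grey share is V(grey)/[V(grey) + R × V(white)]. A disproportionately small Y(grey) inflates R and shrinks that share.

In these samples, gentle 70 keV Ar/CO2 nearly erases cerebellar grey matter and yields less m/z 369 than the more fragmenting 40 keV C60. C60 itself shows grey matter in some laboratories and almost misses it in others. Water clusters detect both compartments and bring R closest to the concentration ratio, though the share remains an estimate.

Hence choose 70 keV CO2-doped water clusters, about 20,000 molecules each, at about 1e12 ions/cm². Check them against your usual beam on adjacent fresh areas of spare cortex, at matched dose in positive mode. A water yield higher by far more than the between-area scatter exposes under-detection by the usual beam. Feed the model the R measured with water.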